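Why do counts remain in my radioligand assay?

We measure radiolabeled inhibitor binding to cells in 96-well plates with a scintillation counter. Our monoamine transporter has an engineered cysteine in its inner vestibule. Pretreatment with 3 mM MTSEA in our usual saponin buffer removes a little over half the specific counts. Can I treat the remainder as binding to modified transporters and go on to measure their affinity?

Those counts may come from transporters that never reacted. Millimolar MTSEA, although supposedly permeant, can miss cytoplasmic cysteines when permeabilization is inadequate, whatever the detector.

Run MTSEA curves across increasing saponin concentrations, starting from zero. Wash, count, and compare each curve with its own saponin-only wells. Use the least saponin that yields maximal inhibition, checking that those control wells keep their cells and specific binding. Digitonin doses will not transfer to saponin. Attribute the remainder to modified protein only if it persists as both saponin and MTSEA increase.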